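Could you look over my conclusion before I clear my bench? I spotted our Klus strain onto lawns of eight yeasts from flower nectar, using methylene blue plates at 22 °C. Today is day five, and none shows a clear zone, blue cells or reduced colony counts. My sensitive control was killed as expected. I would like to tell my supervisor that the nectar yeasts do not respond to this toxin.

Keep those plates. Your three tests all detect harm, and a yeast can pass them yet later form a raised white halo rich in elongated cells. Timing is poorly known, so try looking every other day for two weeks. Set up matching plates now that include a verified cured version of your producer. Even without rings, compare elongated-to-normal cell ratios next to both spots and farther out. Extra elongation beside only the producer points to a toxin response. For today, tell your supervisor that you detected no killing and have yet to assess shape.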